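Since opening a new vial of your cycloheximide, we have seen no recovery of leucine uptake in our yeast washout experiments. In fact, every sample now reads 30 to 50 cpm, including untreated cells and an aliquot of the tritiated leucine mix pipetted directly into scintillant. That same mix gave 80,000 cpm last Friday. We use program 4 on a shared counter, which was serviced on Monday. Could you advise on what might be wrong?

The likeliest problem is the counter, probably a change to program 4 during Monday's service. Your direct aliquot never met the cells or cycloheximide, yet it also reads at background, so the fault lies in detecting the tritium or, less likely, in the mix.

First count the instrument's sealed tritium standard on program 4, alongside last Friday's vial if you still have it.

1. If the standard reads low, check that program 4 still specifies tritium, with a window of about 0 to 18.6 keV, and that the rack flag calls the right program. If a fresh tritium program also fails, call the engineer and use another counter.
2. If the standard and old vial read normally, suspect the scintillant. Count the same volume of mix in fresh, water-compatible cocktail, using at least ten volumes and shaking until clear.
3. If that still reads background, the tube may have been swapped for unlabelled mix. Count a little of the original stock and remake it. Expect roughly 70,000 to 130,000 cpm from 0.1 µCi.

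Keep all your sample vials, because if the counter is at fault you can simply recount them. These readings say nothing yet about recovery after washout, so there is no reason to replace the cycloheximide. In future runs, count a blank and a direct aliquot before starting with the cells.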